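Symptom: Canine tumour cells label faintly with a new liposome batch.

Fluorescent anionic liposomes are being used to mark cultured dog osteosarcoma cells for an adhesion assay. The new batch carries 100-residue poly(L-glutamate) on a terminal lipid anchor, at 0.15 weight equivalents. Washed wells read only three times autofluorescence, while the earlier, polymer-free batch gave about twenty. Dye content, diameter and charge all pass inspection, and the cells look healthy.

Bare liposomes bind cells on their own, and a coating can take that binding away. Tightly packed, end-tethered poly(L-glutamate) probably acts as a water-rich barrier, which routine dye, size and charge checks will not reveal. Remaking the same formulation is therefore unlikely to help. A loss of about nine tenths is plausible, but that estimate comes from one ovarian cancer line and needs checking in dog cells.

To correct the problem, run polymer-free liposomes at the normal dose alongside coated ones at 1, 3, 10 and 20 times that amount. Subtract autofluorescence and adjust for particle brightness. Within the linear range, divide coated signal per dose by bare signal per dose to obtain r. Try 1/r times the normal dose, confirming that the signal recovers, the cells stay viable and the washes clear unbound dye.

If labelling levels off too low, return to bare liposomes or test the polymer adsorbed over poly(L-arginine), which can increase association around tenfold. Assess any substitute polymer separately, because anchored hyaluronan, for example, can promote uptake by CD44-rich liver cancer cells.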